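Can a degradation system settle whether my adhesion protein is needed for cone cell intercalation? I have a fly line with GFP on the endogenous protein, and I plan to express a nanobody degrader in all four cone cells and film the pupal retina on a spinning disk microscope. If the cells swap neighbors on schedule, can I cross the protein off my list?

Best answer: Not yet. In this tissue, Hibris knockdown throughout the quartet does little, yet knockdown in just the cells losing contact blocks a sizeable minority of swaps. Your design would miss that behavior.

Express the degrader in marked clones. Sort clusters by depleted position (losing contact, gaining contact or surrounding pigment cells) and by whether one or both partners are hit. Once nearby wild-type clusters finish, compare each class's failure rate with that of clusters depleted in all six cells. If a mixed class fails more often, keep the protein on your list.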